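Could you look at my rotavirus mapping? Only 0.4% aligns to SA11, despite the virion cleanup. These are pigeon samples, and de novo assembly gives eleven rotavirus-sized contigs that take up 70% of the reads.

Your cleanup looks fine, and the reference is almost certainly the problem. SA11 is a simian strain, too distant from pigeon rotaviruses for most reads to align. Eleven contigs holding 70% of reads is what a good preparation should give.

Confirm with BLASTn and BLASTx that each contig represents a different segment. Pigeon rotavirus A, often G18P[17], is likeliest, but VP6 will tell you whether it's another species, such as D or G.

Then trim any amplification primer and remap to your own contigs, checking for even depth, complete reading frames and mixed bases suggesting coinfection. Assemble each sample separately, and extend short ends by iterative mapping. If it's rotavirus A, genotype it with the BV-BRC rotavirus tool. There's no reason to resequence on this evidence.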